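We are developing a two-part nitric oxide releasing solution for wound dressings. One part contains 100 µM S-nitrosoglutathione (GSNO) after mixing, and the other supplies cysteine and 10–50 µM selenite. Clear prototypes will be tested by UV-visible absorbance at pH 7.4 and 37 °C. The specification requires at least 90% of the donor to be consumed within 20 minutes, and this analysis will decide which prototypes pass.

Acceptance will rest on the lowest point of each absorbance trace and its spectrum. A reading at 20 minutes could reject a good prototype, because these mixtures can exhaust GSNO in around five minutes and then develop secondary products whose steady absorbance mimics leftover donor. Referencing to 500 nm leaves that error in place.

We will scan the donor alone, add the activator, and scan 250–600 nm twice a minute for half an hour. With A = A334 − A500, corrected for dilution, consumption will be calculated as (A_start − A_min)/A_start.

A prototype passes if this reaches 0.90 within the allowed time. Where absorbance climbs again, the figure is a lower bound, so a near miss with no remaining 334 nm band will be marked unresolved for further testing. Growth in raw absorbance near 480 nm will flag secondary products.

Activator without donor will be scanned but not subtracted, as GSNO may change what forms. Timings from simple buffer may not transfer to our formulations, so routine testing will use a single reading only where a full trace shows no interference.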